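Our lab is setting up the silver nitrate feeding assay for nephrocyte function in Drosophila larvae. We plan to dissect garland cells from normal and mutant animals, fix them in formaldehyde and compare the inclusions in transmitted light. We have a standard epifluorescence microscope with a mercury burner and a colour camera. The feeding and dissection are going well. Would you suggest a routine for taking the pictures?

Build a deliberate UV exposure into the routine. Left alone or shielded, the inclusions may stay yellowish and hide the difference between genotypes, whereas UV makes them permanently brown. Focus using transmitted light, switch to the DAPI filter, open the mercury shutter for about 10 seconds, and switch back for the photograph. Colour depends on light history, so treat all clusters once, however empty they seem, with the same time, objective, attenuation and field diaphragm. Lamps vary, so use a spare silver-fed control to find the shortest exposure after which the colour stops deepening.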